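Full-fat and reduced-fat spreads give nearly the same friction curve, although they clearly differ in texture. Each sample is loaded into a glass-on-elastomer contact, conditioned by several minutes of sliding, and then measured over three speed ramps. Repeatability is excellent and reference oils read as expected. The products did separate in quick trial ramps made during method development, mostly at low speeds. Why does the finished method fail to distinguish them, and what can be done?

The conditioning step is probably destroying the difference. Minutes of sliding can break down the emulsions and may leave a similar, very repeatable fat film from both spreads. Your trial ramps caught them before that happened, and reference oils have no structure to lose.

Run in the surfaces with reference oil, clean them, then load fresh spread and measure after a short, fixed rest. Start at low speed and reload for each replicate, keeping the trial temperature. Compare the mean first upward ramps, which are closest to the intact products. Average the second and third ramps separately to assess shear stability.

Check your existing first ramps in case averaging hid a difference, then compare 0, 30 and 300 seconds of conditioning. Convergence with time would confirm the cause. If even unconditioned samples match, look for warming or overworking during loading, and try recording friction against time at one low speed. Differences confined to very low speeds may not be perceptible when eating.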